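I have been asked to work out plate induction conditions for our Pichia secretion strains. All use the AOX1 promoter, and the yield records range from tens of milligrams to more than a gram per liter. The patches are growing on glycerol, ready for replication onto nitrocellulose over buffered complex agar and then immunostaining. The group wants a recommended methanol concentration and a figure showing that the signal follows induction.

A patch's color reflects hours of accumulated protein, and it stops deepening once the stain saturates. Since AOX1 probably becomes partly derepressed off glycerol, our best producer could look equally dark at 0 and 1% methanol. I therefore cannot count on omitting methanol for a blank, and extra low doses would not rescue that comparison.

My negative control will be an empty-vector strain, and the figure should come from a weak secretor. I will put both beside the best producer at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1%, incubating the zero plates separately to exclude vapor. After washing off the cells, I will develop all membranes for a given antigen for the same time. I expect the weak strain's signal to emerge around 0.05–0.2%, and I will choose its dose from that response.

Support for full staining without methanol is slim, and the explanation is untested. If patches look alike, I will run Westerns on serially diluted supernatants from density-matched cultures before calling their expression equal.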